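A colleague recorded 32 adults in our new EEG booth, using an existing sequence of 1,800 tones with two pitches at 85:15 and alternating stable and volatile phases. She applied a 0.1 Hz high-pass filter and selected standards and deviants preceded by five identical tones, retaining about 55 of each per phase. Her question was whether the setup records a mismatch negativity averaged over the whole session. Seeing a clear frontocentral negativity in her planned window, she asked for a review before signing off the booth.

Her selection rule would deserve a second look if she were testing whether the mismatch differs between phases. That difference is small and carries about twice the measurement error of the overall response. In lightly filtered data, 55 trials per cell can miss it, and accepting tones after just two identical predecessors would be the better primary analysis.

Her question, though, concerns the average over the whole session. The phases are pooled, giving her about 110 deviants and 110 standards per person for a large, well-established effect. No subtraction between phases enters her result. Five predecessors establish a strong expectation and leave ample data for this purpose, so she has no reason to relabel anything.

She should finish as planned. That means calculating each participant's deviant-minus-standard amplitude at the chosen electrodes and latency, testing the group mean against zero, and reporting it with a confidence interval and the retained trial counts. If that confirms the negativity visible in the waveform, she can sign off the booth for recording the mismatch negativity.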